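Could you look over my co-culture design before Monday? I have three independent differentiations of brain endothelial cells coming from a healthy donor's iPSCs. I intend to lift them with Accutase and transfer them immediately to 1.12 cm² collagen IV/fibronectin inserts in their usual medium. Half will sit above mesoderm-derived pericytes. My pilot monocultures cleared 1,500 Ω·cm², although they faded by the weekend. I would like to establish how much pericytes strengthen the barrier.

Freshly dissociated cells of this kind can lose about half their potential TEER when plated without ROCK inhibitor, yet still exceed 1,500 Ω·cm². Pericytes can repair that deficit, so your design could show a doubling even if they add nothing to a well-plated sheet.

1. Pool each harvest and seed your main comparison in endothelial medium containing 10 µM Y-27632. This matters most. Reserve some cells for seeding without it.
2. At 24 hours, give both compartments drug-free endothelial medium.
3. Then transfer half the inserts from each group over pericytes, at about one per five endothelial cells. Keep pericytes off the seeding surface and use endothelial medium throughout.
4. Read duplicate inserts daily for seven days. Subtract the blank resistance and multiply by 1.12 cm².
5. Report absolute peaks, plus curves normalized to each differentiation's monoculture peak.

Claim strengthening if co-cultures surpass a high, steady, inhibitor-treated monoculture. If pericytes merely lift untreated cells to that level, call it rescue. The supporting evidence comes from a single laboratory, and your line may show a real gain, which these four groups can reveal.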